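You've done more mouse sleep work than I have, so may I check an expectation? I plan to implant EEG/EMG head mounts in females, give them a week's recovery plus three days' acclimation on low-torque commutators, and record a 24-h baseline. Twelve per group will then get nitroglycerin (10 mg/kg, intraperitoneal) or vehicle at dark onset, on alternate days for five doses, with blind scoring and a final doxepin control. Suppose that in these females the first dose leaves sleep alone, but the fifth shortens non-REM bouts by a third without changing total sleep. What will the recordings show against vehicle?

Let me start with whether the recordings can see that change. Non-REM bouts in mice typically last a few minutes, and EEG/EMG scored in epochs of 4 to 10 seconds will easily resolve the loss of a third of that, provided you use the same bout definition throughout. Dosing at dark onset means there is less sleep in the first few hours, but a full day of recording after a dose will contain plenty of bouts.

The thing I would wonder about in females is the oestrous cycle, since it does alter sleep, particularly on the night of pro-oestrus. To create or hide your effect, though, cycle stage would have to line up with treatment group on the recording day. With twelve per group on the same schedule, stages should be mixed in both, so I would expect a little extra scatter rather than a one-third shift. Repeated injections and time on the tether are also shared with the vehicle group, and each mouse has her own baseline.

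Then there is the arithmetic. If the time spent in non-REM sleep stays the same and each bout is two-thirds as long, there must be about one and a half times as many bouts. For illustration, 200 bouts of three minutes would become 300 bouts of two minutes. Plots of minutes asleep will miss that, while bout duration and bout count will reveal it.

So I would expect the groups to look alike at baseline and after the first dose, with any brief injection disturbance appearing in both. After the fifth dose, total sleep will still match vehicle, but the nitroglycerin mice will show fragmented sleep, with non-REM bouts about a third shorter, roughly 50% more of them, and correspondingly more transitions out of non-REM.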